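A score that responds to an incidental trait will single out whoever has most of that trait, whatever the score is supposed to mean.

Consider the speed of waves crossing the brain. Widely spaced sensors make complicated waves seem faster, probably because ripples heading in different directions get averaged together. One anaesthetic can then appear to produce quicker waves than another, although finer recordings put them in the opposite order.

Or consider the search for neurons that excite each other. A popular score asks how well one cell's firing predicts another's behaviour. Predicting silence earns points too, so the top ranks fill with unconnected pairs in which one cell goes quiet after the other fires.

The mechanisms differ, but each ranking has an ingredient that nobody meant to measure.

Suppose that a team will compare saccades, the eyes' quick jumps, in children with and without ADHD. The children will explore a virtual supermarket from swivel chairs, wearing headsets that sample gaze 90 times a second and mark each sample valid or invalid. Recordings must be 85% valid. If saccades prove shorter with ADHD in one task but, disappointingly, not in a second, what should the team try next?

The unintended ingredient here could be the invalid samples, varying among children as complexity does among waves. A jump lasts about five samples, so a momentary lapse probably trims or splits it. If one task provokes more swivelling in the ADHD group, poor tracking could masquerade as a task-specific symptom.

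Misleading neuron pairs can be discarded, but discarding the worst recordings may leave these groups unbalanced, even with most children missing under 1%. The team should instead calculate each child's percentage of invalid samples, separately for each task, and add it as a continuous predictor beside group, age and sex. That holds even if ADHD causes the lapses, since their effect may lie wholly in the instrument. After checking that the groups overlap in loss, the team should publish both fits with confidence intervals. A difference that fades is not disproved, as loss may also follow symptom severity, but it must be reported as inseparable from tracking quality.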